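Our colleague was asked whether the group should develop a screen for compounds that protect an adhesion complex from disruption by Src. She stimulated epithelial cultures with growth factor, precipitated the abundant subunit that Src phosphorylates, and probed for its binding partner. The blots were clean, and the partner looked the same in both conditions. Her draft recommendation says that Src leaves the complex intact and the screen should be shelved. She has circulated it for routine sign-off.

**Review.** The experiment supports saying that most complexes stay together. The recommendation needs more, because it makes a claim about what Src does to the complexes it engages.

Her antibody sampled the entire pool. The expected loss is roughly the share bound to Src times the share of those that shed the partner. Were Src to hold one in two hundred and strip every one, her band would still retain 99.5% of its intensity.

The essential revision is to **put the antibody on Src and compare the two subunits recovered with it.**

1. Select an antibody that captures Src regardless of activation state.
2. Test lysis conditions, with phosphatase inhibitors, for retention of the substrate. If binding is too brief to recover, this route cannot answer the question.
3. Estimate the bound share as the fraction of input substrate recovered divided by the fraction of Src recovered. Treat it as a low estimate because of washing, and scale up, probably to milligrams.
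4. Precipitate Src from resting and stimulated cultures, with matched IgG controls.
5. Detect Src, substrate and partner. Give faint eluates their own exposure and verify that inputs are unchanged.
6. Work out partner/substrate and substrate/Src. A decline in the former with the latter steady signals different composition. An equal decline in both subunits signals weaker recruitment.
7. Check that substrate knockout removes the partner from the eluate and that a Src inhibitor prevents the shift.
8. Repeat her original pulldown alongside, and include the Src-bound material in any activity measurements.

The decision should wait for those ratios. A reproducible shift would keep the idea alive and suggest a readout based on Src-bound material. It would still leave open whether Src selects already unpartnered substrate, and whether so small a pool affects adhesion. The precedent is thin and concerns Akt, which makes step 7 important. If the group only cares about bulk disassembly, her original bait was appropriate.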